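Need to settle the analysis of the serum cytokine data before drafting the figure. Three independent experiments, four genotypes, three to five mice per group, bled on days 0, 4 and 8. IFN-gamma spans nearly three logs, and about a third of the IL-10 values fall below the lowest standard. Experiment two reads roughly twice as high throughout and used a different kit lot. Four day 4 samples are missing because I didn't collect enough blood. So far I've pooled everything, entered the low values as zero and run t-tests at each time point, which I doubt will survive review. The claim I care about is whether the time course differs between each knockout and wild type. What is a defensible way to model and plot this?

I'd fit a mixed model to log concentration for each cytokine, with genotype, categorical day and their interaction, plus experiment as a fixed block and a random intercept for mouse. Logging handles the IFN-gamma range and turns experiment two's doubling into an offset that the block absorbs, provided each experiment included all genotypes.

Your claim is the genotype by day interaction. Test it jointly for each knockout against wild type, with Holm correction across the three comparisons. Then report how the fold changes from baseline differ, with 95% confidence intervals. In R, lme4 and emmeans will do this. Check the residuals and whether the effects point the same way in each experiment.

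For IL-10, replace the zeros with values flagged as left-censored at each plate's lowest standard, corrected for dilution. A censored mixed model in GLMMadaptive or brms can then use them. Substituting half the limit is only good enough for a sensitivity check with this much censoring. If nearly all day 0 values are undetectable, compare days 4 and 8 and narrow the claim accordingly. If the model won't converge, fall back on Tobit regression at each day, which tests levels rather than trajectories.

Keep the mice with missing day 4 samples, since the model uses their other bleeds without imputation. Do check whether they were the sickest animals, which often bleed poorly, and say so if they were.

Plot one panel per knockout on a log axis, with wild type repeated in grey. Show individual mice as faint connected points, use symbols for experiments, and overlay the model's geometric means and intervals. Draw censored values as open symbols at their limit, and give the group sizes, missing samples and lot change in the legend.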